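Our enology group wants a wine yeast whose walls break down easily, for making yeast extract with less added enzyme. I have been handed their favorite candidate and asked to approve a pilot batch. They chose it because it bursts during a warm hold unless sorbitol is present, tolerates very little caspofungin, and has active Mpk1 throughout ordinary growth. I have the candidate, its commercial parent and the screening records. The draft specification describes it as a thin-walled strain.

I could end up approving a strain that needs more enzyme than its parent. The screen selected for stressed walls, and one route to that is glycerol buildup, which raises internal pressure and prompts the cell to fortify itself. Such yeast can burst when heated yet digest slowly.

Digestion therefore comes first. I will put washed exponential cells of each strain in water at roughly A600 0.7, add 150 µg/ml Zymolyase 20T, and divide successive readings by the initial one. Parallel tubes without enzyme will show how much clearing is just osmotic shock.

To establish the cause, I also need intracellular glycerol from unstressed cultures, corrected for cell density. I will use ordinary medium, because sugary grape must itself induces glycerol production. Finally, I will knock out all GPD1 and GPD2 alleles in a test derivative and repeat the original screening assays.

Quick clearing, parental glycerol levels and persistent symptoms would support a defective wall and a pilot batch. Sluggish clearing, surplus glycerol and relieved symptoms would indicate a pressure problem. I do not know how often wine strains behave that way, so I will test any replacement candidate too.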